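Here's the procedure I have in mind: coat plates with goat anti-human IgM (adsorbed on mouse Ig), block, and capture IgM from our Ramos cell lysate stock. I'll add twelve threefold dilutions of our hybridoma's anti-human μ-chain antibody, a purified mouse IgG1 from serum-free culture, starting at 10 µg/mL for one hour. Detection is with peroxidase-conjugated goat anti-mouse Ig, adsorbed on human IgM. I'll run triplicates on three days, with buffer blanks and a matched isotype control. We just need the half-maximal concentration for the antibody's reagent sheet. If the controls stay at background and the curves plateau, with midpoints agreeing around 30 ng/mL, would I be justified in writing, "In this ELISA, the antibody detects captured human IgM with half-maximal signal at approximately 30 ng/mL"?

I need the signal to come from the mouse antibody binding captured IgM, the titration to define a midpoint, and the sentence to claim no more than that.

Ramos is a human B-cell line that makes IgM, so the lysate supplies μ chain. Some will be membrane-derived or incompletely assembled, unlike serum pentamers, but the wording says only "captured human IgM", which doesn't promise a particular form.

Could the signal bypass the test antibody? The coat is adsorbed against mouse Ig and the conjugate against human IgM, addressing both obvious bridges. A matched isotype at background would exclude those routes and nonspecific IgG1 sticking. Direct recognition of the coat would require an anti-μ monoclonal to bind a different class of another species' immunoglobulin at about 0.2 nM, which is remote given its stated specificity. Purification from serum-free culture also means bovine IgG won't inflate the nominal concentration.

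Next I'll check the range. Twelve threefold points from 10 µg/mL reach about 0.06 ng/mL. A midpoint of 30 ng/mL lies between the sixth and seventh, roughly 41 and 14 ng/mL, leaving ample points for both plateaus. Agreement over three days would establish repeatability.

One hour may not reach equilibrium, and antigen density, bivalent binding, antibody depletion and the detection step could all shift the midpoint. Those would matter if I were reading it as an affinity constant. But the sentence begins "In this ELISA" and reports half-maximal signal, so they are simply part of the assay being described.

If the results come out as described, I find the sentence justified. I'd run the procedure as planned and put that wording on the reagent sheet.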